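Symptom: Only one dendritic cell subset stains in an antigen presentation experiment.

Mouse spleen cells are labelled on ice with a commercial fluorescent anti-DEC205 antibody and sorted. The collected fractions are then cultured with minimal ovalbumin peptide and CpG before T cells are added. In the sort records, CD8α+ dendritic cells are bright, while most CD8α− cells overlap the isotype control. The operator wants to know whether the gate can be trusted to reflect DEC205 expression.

Assessment: This is the expected pattern, and the gate can be read in the normal way.

Staining can depart from receptor expression when a minimal epitope or a phosphorothioate oligonucleotide is chemically attached to the antibody. The attached material may then tether the antibody to receptor-negative cells, leaving signal that receptor blockade cannot remove. In this protocol, the peptide and CpG are free reagents added after sorting. They were absent when fluorescence was recorded and cannot have contributed to it.

Action: Apply the routine staining checks. Exclude dead cells and doublets, block Fc receptors, and use a titrated amount of antibody. Set the boundary with a fluorescence-minus-one control. The ordinary isotype with the same fluorophore is an appropriate comparison. If the antibody lot is new, confirm that 15 minutes of pretreatment with 100 µg/ml unlabelled anti-DEC205 brings the bright population down to background.

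Then check the purity of the sorted fractions and continue with the T-cell assay. There is no need for cargo-loaded isotypes or for competition with peptide or oligonucleotide.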